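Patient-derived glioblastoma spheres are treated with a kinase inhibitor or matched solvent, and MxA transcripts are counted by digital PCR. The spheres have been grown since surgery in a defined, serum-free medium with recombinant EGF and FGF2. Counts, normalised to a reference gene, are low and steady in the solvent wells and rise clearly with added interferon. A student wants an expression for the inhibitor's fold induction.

Solvent wells measure baseline B, and treated wells measure B plus the added signal S. Their ratio is therefore 1 + S/B. If the medium contributes activation A, this becomes 1 + S/(B + A), which is smaller. Human platelet lysate can supply such activation in glioblastoma cells, which calls for a comparison in fetal bovine serum.

These spheres have never encountered lysate, so its contribution is zero. Keep the medium, divide each normalised treated count by its matched solvent count, and summarise the ratios across independent cultures.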